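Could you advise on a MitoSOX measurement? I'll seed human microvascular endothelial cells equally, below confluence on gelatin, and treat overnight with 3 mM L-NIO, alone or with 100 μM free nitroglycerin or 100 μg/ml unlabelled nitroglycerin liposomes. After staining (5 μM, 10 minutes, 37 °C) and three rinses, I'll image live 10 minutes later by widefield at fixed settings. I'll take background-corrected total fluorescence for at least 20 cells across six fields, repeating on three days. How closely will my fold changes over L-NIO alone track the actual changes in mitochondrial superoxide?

Your readout depends on how much probe reaches the mitochondria, what oxidises it, and how you sum the light. Taking the last first, differences in density or spreading could masquerade as a change per cell. However, you seed equally, stay below confluence and treat only overnight, and total fluorescence is largely conserved when a cell spreads the same dye over more area. It would take marked rounding or cell loss to matter, which is unlikely and would be visible in your images. Just outline whole cells and subtract background in proportion to area.

MitoSOX uptake also depends on membrane potential, so substantial depolarisation by nitroglycerin could look like reduced superoxide. Nitric oxide can inhibit respiration, but nitroglycerin releases it slowly in endothelial cells, and all your groups share the L-NIO. I would expect any loading difference to be modest. A parallel TMRM well is useful if your effect turns out small.

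Finally, red fluorescence includes some oxidation products that are not specific to superoxide, and these brighten on binding nucleic acids. This adds a baseline that tends to pull ratios towards one. Your short loading, rinses and prompt live imaging limit it, although you should keep illumination low and check that staining is mitochondrial rather than nuclear. The unlabelled liposomes add no fluorescence of their own.

Your fold changes should therefore track the direction and approximate size of substantial changes in mitochondrial superoxide, probably with some compression. I would go ahead as planned and report them as relative MitoSOX fluorescence, without reading much into differences of roughly 10 to 20%.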